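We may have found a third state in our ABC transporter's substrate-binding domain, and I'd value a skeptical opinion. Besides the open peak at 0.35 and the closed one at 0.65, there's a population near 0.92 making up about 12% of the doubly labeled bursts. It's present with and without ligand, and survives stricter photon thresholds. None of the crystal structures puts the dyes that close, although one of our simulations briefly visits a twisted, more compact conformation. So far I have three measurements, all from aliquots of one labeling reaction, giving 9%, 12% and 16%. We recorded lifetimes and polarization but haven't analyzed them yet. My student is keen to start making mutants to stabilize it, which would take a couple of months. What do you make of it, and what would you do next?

My bet is an artifact, so I'd hold off on the mutants. Ligand independence fits damaged protein, photon thresholds won't remove it, and three aliquots only test one labeling reaction. A brief simulated excursion adds little.

The likeliest cause is a misfolded or aggregated fraction, which size exclusion often reduces. Were your aliquots frozen? Freezing and thawing labeled EF-Tu, even with glycerol, can create a population at 0.9 to 1 in some tubes and not others. Your protein may behave differently, but it's easy to test. Next come dyes sticking to the protein or each other, then labeling at an unintended site.

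Analyze the existing data first. Unusually bright, long bursts or odd stoichiometry suggest aggregates. High residual anisotropy suggests sticking, and a shortened acceptor lifetime suggests dye contact. Donor lifetime should be roughly 8% of the donor-only value, although that is hard to fit and would also hold for collapsed protein. Exchange with the other states within bursts would be encouraging, though its absence proves little.

Then label a fresh preparation with both the original and a different dye pair, gel filter, and measure before freezing. Compare several thawed aliquots, since a peak that appears only after thawing points to storage damage. Check labeling by intact mass, and mix donor-only with acceptor-only protein to look for intermolecular FRET, remembering that stable aggregates may not exchange.

If the peak survives, try a second pair of sites where the twisted model predicts a distinct distance. Agreement there would justify the mutants, and your student can design them during these few weeks of checks.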